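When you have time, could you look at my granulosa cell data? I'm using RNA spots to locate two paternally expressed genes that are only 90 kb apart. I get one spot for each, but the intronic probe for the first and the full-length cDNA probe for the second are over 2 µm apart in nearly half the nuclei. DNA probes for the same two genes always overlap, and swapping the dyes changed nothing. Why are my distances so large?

Your cDNA probe is probably detecting RNA away from its gene, since it also binds spliced transcripts that can accumulate elsewhere in the nucleus, even as one compact spot. Loci 90 kb apart should usually lie within a few hundred nanometres, as your DNA FISH confirms.

1. Combine each RNA probe with DNA FISH for the locus. I expect the intronic spot to sit within about 1 µm of it and the distant cDNA spot to miss both alleles. If so, stop using the cDNA spot as an allele marker. An intronic probe for the second gene should fix it, or the first gene's spot can tag the paternal copy of both, provided imprinting holds.

2. If the cDNA spot is off the locus, also check the sequence for repeats or related genes, since it could mark another transcription site.

3. If the spots sit on different homologues, check imprinting in these cells with an expressed SNP.

For distances alone, use your DNA probes.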